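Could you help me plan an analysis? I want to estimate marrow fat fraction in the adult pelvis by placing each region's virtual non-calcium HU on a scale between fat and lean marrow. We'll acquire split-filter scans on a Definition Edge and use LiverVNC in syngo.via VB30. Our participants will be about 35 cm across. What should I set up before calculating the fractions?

Your fractions will be meaningless if LiverVNC's iodine beam-hardening correction stays on. With split-filter data at this size, values can saturate low with a head-derived ratio or high with a body-derived one.

Turn it off. Then scan calcium standards in a 35 cm phantom with your split-filter protocol, and fit low-energy against high-energy HU. Expect a slope near 1.14. It drops with size here, although sequential slopes rise, so borrowed values won't do.

The approach holds in phantoms, perhaps less closely in people. Enter your slope, regenerate the images and calculate fat fractions from those.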